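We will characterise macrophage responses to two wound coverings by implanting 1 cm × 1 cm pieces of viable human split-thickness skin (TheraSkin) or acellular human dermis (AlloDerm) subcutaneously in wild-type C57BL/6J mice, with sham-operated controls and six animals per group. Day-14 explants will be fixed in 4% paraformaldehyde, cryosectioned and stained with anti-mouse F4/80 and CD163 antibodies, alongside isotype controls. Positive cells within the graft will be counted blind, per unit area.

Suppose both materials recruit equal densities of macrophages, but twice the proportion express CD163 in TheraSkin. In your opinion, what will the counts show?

Let's start with what we count: F4/80 gives us mouse macrophage density, and CD163 marks a subset. If total density is equal and the positive fraction doubles, CD163-positive cells per unit area double too.

Could passengers in the living skin inflate that number? TheraSkin can carry human dermal macrophages, which express CD163, whereas AlloDerm has no cells. To contribute, they would have to remain recognisable for two weeks and bind our anti-mouse antibody. The usual F4/80 monoclonals are mouse-specific, although some CD163 antibodies do recognise both species, and isotype controls would not reveal that. But these are immunocompetent mice, so we expect human leukocytes that survived processing to be largely lost by day 14, with remnants heavily outnumbered by host cells. To create an extra twofold difference, they would have to rival the mouse CD163-positive population. That is unlikely, and checking the clone's species reactivity is enough.

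We might also wonder whether xenograft rejection changes recruitment or polarisation. It could, but we have already supposed what those turn out to be. It would affect our explanation of the difference without changing the counts.

So we should see similar F4/80-positive densities in both materials, and about twice the CD163-positive density and CD163-to-F4/80 ratio in TheraSkin. For illustration, 400 macrophages per square millimetre in each might include 200 CD163-positive cells in TheraSkin and 100 in AlloDerm. Isotype sections should be nearly blank, and sham sites should show a smaller surgical response alongside resident macrophages.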